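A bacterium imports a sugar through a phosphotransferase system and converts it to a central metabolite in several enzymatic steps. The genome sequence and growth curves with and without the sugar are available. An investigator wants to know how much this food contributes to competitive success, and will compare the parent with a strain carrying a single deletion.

Transporters act in parallel, so their contributions add, and deleting one may leave another feeding the pathway. Enzymes act in series, so losing an irreplaceable one stops the flow. Therefore, delete the first pathway-specific enzyme with no likely substitute, and verify that washed cells cannot grow on the sugar alone over 72 hours.

Continued uptake may then accumulate harmful sugar phosphate. Measure this separately in broth as R = mutant growth-curve area with sugar / area without. If R is reliably below one, the parent's advantage includes mutant sensitivity as well as nutrition.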